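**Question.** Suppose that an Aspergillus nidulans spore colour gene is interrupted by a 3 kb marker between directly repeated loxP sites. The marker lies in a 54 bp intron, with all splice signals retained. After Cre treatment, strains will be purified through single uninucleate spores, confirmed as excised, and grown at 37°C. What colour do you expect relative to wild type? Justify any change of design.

**Model answer.** Lingering unexcised nuclei cannot dilute the colour, because each strain descends from one nucleus.

However, the reversal leaves extra sequence in a segment with little room to spare. Such additions can disturb processing without destroying any recognised signal. This intron grows to at least 88 bp and gains inverted repeats, which might obstruct splicing. I would expect colour to return, but possibly later and more weakly, which could be mistaken for failed rescue.

This is only a suspicion for Aspergillus. In Fusarium a loxP scar in a short intron can substantially impair function, whereas one just before the start codon can be almost harmless, but findings vary between labs.

I would therefore also insert the cassette about 7 bp upstream of the start codon, confirm that it abolishes colour, and excise it. I would compare several excisants of each design with wild type for onset and intensity, preferring the upstream site if it restores both.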